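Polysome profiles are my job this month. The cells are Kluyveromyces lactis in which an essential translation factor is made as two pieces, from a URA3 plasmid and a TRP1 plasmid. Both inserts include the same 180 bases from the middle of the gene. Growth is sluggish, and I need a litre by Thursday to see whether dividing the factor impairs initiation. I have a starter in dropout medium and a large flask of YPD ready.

That YPD flask stays on the shelf. Those 180 bases could let recombination restore the whole factor, and cells that managed it would need only one plasmid. They could multiply enough overnight to mask an initiation defect. So I'll omit uracil and tryptophan all the way from plate to harvest, control included, and get my yield from extra volume. Selection should remove recombinants that shed a marker, but it may miss others. Having no evidence for this strain, I'll blot every harvest against both pieces and discard any containing the whole factor.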